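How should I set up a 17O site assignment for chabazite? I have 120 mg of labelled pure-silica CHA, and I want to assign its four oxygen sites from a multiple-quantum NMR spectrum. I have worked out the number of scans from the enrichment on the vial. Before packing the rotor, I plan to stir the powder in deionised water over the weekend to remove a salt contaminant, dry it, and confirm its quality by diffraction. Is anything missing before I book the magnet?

That wash will cost you label. Pure-silica CHA, although hydrophobic, exchanges framework oxygen with room-temperature water, so your scan estimate would rest on an outdated enrichment. Diffraction cannot reveal the loss.

Try running the assignment on unwashed, dry powder, confirming its enrichment first, since retention in storage is uncertain. If washing is essential, split a small portion, wash half, dry both halves identically and compare 17O intensity per milligram. A drop beyond scatter is lost label. Remeasure any washed batch against a known standard, and book your time from that figure.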